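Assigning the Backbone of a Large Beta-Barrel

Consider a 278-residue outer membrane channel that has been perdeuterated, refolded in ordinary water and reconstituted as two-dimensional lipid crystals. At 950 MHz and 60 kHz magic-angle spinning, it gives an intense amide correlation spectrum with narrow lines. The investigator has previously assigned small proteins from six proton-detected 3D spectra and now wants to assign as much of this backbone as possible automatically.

At this size, the schedule should include one additional pair of experiments from the beginning. The standard six associate carbon shifts solely through amide peaks. Where amides overlap, the association is uncertain, and near-identical carbon shifts compound the problem. As little as a quarter of the chain may be assigned despite excellent resolution.

Acquire (H)CANH first and gauge the longer experiments with short tests. Given adequate sensitivity, supplement the six with 4D (H)COCANH and (H)(CO)CACONH, which tie each amide to its own and its predecessor's CA/CO combination. Nonuniform sampling can shorten them. The other option, 3D (H)N(CA)(CO)NH with (H)N(CO)(CA)NH, identifies the nitrogens on either side. Either pair can approximately double coverage, and subsequent spectra tend to contribute much less.

Enter the experiments in the FLYA library and retain shifts reproduced in at least eight of ten runs. Because these expectations have a limited basis, repeat the calculation with subsets of the peak lists to locate the plateau. Then confirm each stretch visually and extend it manually. Neither pair restores signals lost through motion or incomplete back-exchange.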